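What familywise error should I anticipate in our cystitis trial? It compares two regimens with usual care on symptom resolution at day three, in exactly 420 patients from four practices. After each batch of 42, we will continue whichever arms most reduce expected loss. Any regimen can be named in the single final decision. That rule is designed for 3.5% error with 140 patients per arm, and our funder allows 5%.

Expect more than 3.5%, and possibly more than your funder allows, and the reason starts with who gets measured. Your 3.5% assumes that every group reaches full size whatever its results, whereas your plan lets results halt a group and then uses its estimate anyway.

Sampling aimed at changing a decision neglects apparent certainties, good as well as bad. The probable consequence, though this mechanism hasn't been tested, is that misleading starts become permanent. A regimen that happens to shine in fourteen patients may be dropped and later declared effective. If usual care stumbles and is dropped, both regimens benefit, and giving them its unused places does nothing to repair the baseline.

A fixed total and an unchanged final decision therefore don't guarantee your error rate. Its actual value needs simulation, so run the full procedure with equal resolution rates in all arms. If more than 5% of trials name a regimen, move the first look from 42 patients to 84, then 126, continuing until the target is met, with the total still 420. Then check power. Should you later want early stopping, tune its threshold only after this first stage is settled, and validate everything on 5,000 fresh trials per scenario.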